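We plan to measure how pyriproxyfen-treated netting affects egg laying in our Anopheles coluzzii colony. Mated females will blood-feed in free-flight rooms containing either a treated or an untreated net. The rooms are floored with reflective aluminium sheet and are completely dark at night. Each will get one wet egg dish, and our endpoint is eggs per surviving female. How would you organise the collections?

Most people would simply count the dishes each morning and credit any shortfall to pyriproxyfen. However, the closely related An. gambiae often leaves eggs on the aluminium floors of large cages when the dish is unlit. Your colony could too, making missed eggs look like suppressed laying.

Begin with unexposed females. Clean the floors, collect in darkness for two nights, and inspect the floors after each. Finding few eggs there means you can proceed unchanged.

If you find many, point a faint lamp at the dish from lights-off until morning, trying barely enough brightness to distinguish it. Alternate lamp nights with dark ones, cleaning first and never moving the dish. Count eggs in both places and compare the percentage in the dish, as the size of any improvement is hard to predict. That comparison decides the matter whether darkness scatters the laying or the metal itself attracts it.

If the percentage improves, light the dishes identically in treated and control rooms for every collection.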